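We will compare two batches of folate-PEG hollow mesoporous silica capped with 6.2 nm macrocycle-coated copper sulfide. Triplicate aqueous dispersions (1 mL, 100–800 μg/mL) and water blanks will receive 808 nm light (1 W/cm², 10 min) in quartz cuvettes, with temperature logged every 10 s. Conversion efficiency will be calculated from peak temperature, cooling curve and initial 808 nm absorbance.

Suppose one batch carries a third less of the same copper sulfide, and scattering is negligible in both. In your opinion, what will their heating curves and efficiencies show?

Let's start with what the calculation assumes. The heating and cooling method was developed on small, stable gold colloids, where measured extinction is essentially absorption, the absorber survives illumination and the dispersion stays uniform. Silica shells could break the first assumption, but we have negligible scattering, so our absorbance does tell us the light absorbed.

Does the initial absorbance hold for ten minutes? Copper sulfide's near-infrared band depends on free holes and can shift with oxidation state. However, it does not bleach readily like an organic dye, and continuous 1 W/cm² in water is mild. We would need a substantial change, differing between batches, to spoil the comparison. With the same copper sulfide in both, that is unlikely, and a spectrum afterwards would confirm it. Settling is also minor, since dispersed, PEG-coated submicron shells fall well under a millimetre in this time.

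Now we write the balance. The temperature rise above the water blank is proportional to efficiency times the absorbed fraction, 1 − 10^(−A). Removing a third of the copper sulfide cuts A by a third, but cuts the absorbed fraction by less as the sample darkens. For illustration, absorbances of 0.15 and 0.10 absorb 29% and 21%, while 1.0 and 0.67 absorb 90% and 78%.

So we expect both batches to warm towards plateaus that rise with concentration, with the lower-loaded batch climbing less steeply and levelling off lower. Its blank-corrected rise should be about two thirds of the other's when dilute, with the ratio moving towards one at high concentration. Cooling time constants should match, because the water and cuvette set them. The calculated efficiencies should be the same within error, since the formula divides out absorbed light and each absorbed photon meets the same material.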